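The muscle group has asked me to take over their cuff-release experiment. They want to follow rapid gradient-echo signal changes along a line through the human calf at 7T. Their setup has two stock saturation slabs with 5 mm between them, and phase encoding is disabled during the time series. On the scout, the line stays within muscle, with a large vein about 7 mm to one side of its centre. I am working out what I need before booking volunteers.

That vein could be in my signal even though the console shows it covered. Slabs this thick fade in gradually, and without phase encoding I cannot separate what survives beside the line from what lies within it.

I cannot borrow another lab's gap either. In brain work, some scanners give around 7–9 mm with a small positive gap, while others need overlapping slabs. A calf needs its own check.

I'll take phase-encoded images with our time-series timing, plus an unsaturated reference. With thickness T and gap G, the centres go at ±(T + G)/2. I'll work down from +6 mm, going below zero only if enough centre signal is left, since tightening also suppresses the muscle I want.

From about ten averaged cross-line profiles, I'll get the half-maximum width, retained centre signal, and the share of signal outside both that width and 5 mm. I'll keep the narrowest setting with adequate temporal SNR, report its width, and check width, centring and fat at each visit.

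If the vein still contributes, I'll need thin, sharp inner bands backed by thick outer ones to approach 4 mm.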